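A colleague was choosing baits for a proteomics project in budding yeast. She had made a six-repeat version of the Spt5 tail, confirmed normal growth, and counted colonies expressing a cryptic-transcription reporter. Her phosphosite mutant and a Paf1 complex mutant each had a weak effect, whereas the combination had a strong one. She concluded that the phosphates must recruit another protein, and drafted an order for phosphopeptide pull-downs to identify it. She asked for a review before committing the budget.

The search rests on a pathway assignment that these strains cannot support. Six repeats is well below the native number, so her combination carries three mutations. Extra repeats may buffer defects within a single pathway, and removing them can produce strong synergy without any second phosphate-binding protein. Normal growth does not address that possibility. Even identical phosphosite phenotypes on short and long tails would leave it open.

She should spend first on a synthesized native-length array, substituted in every repeat and integrated at SPT5. She should then repeat the colony assay on all eight combinations of length, site and partner. For each length, she can compare the double mutant with a + b − ab for independence and max(a, b) for epistasis, where a and b are the single-mutant frequencies and background is negligible. Biological replicates should supply the uncertainty.

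Epistasis at native length would remove her genetic argument for another binder. Persistent synergy would make the pull-downs a better bet, although partial-function alleles in one pathway can synergize too. How often shortening misleads is unknown, so she needs the direct test.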